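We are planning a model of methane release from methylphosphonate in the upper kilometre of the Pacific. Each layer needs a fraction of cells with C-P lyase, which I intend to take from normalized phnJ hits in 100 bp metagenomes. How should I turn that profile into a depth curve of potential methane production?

Test the profile first. In short-read ocean data, phnJ can exceed its obligate partner phnI about tenfold and show the opposite depth trend, and neither is proven correct.

Count phnI, phnJ and phnM. For each, divide hits by gene length and mean copies per carrier genome, then by the mean length-normalized hits of recA, atpD, tufA, gyrB and hsp70. Compare abundance, taxonomy and depth trends.

Where they agree, multiply the fraction by cell density and your per-cell rate. Otherwise, run the model once per gene and present the conflicting curves as unresolved.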